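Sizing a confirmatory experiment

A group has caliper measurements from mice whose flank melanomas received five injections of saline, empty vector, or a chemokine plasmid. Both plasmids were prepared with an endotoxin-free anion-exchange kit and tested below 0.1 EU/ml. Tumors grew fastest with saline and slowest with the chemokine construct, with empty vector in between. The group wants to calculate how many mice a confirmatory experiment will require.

The effect size needs checking first. Kit-purified plasmid can carry a bacterial immunostimulant that endotoxin testing misses, which may widen the gap against saline or narrow it against vector. Halving the expected difference roughly quadruples the animals required.

Repurify both plasmids with Triton X-114 equilibrated against TE, using endotoxin-free reagents. Bring the DNA to 0.8 mg/ml in TE and add sodium acetate, pH 5.2, to 0.3 M. Vortex with 0.03 volumes of detergent, ice for 15 minutes, warm at 37°C for ten, and spin at 400 × g for two at room temperature. Keep the upper phase. After three extractions, precipitate with 0.7 volumes of isopropanol, wash with cold 70% ethanol, and redissolve in TE.

Support for this precaution is limited, so pilot saline, kit-only vector, extracted vector from that batch, and extracted chemokine plasmid, matching DNA dose and supercoiled fraction. A vector effect lost on extraction implicates contamination, since the CpG motifs remain. Base the sample size on the growth difference and variability of the two extracted groups.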